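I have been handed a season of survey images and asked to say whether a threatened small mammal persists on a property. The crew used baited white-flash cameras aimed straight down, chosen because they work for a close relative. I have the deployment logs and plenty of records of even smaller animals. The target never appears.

What would I have seen if it were there? Neither bycatch nor its relative tells me whether it approaches these stations. Busy cameras can detect Julia Creek dunnarts at roughly a tenth of the box-trap rate. Other labs' experience varies, so I must check my species.

I need its independent detections per working camera-night, p, from occupied sites with this setup. Then I will report P = 1 − (1 − p)^n, the chance of any detection in our n camera-nights. If P is low, I can claim neither absence nor scarcity, and will recommend a method that detects it better.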